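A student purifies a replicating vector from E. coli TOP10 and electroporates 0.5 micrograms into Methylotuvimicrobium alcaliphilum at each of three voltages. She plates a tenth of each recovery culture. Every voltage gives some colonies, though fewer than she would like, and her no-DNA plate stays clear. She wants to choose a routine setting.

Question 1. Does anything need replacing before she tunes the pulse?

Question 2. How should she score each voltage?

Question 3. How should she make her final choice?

Answer 1. Colony yield in this species appears to depend on plasmid methylation, and DNA from E. coli lacking Dcm, or both Dam and Dcm, can give nothing at all. Her vector came from TOP10, which supplies both marks, so she can keep her preparation.

Answer 2. She should calculate colonies / (micrograms of DNA × fraction plated), which here means dividing each count by 0.05.

Answer 3. She should repeat the series about three times with the same DNA, confirm transformants by PCR and adopt the voltage that performs best consistently.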